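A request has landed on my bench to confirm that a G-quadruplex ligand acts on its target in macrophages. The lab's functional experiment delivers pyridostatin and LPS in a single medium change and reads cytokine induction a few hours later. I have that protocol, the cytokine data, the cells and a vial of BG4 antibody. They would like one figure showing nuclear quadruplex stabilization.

What does the figure need to establish? It must show that this dose can stabilize quadruplexes in these cells. My essential samples are therefore pyridostatin alone and vehicle alone, with LPS left out of both.

Copying the functional treatments feels natural, but LPS added alongside or beforehand can cancel the BG4 rise. Co-treated cells may have strongly suppressed cytokines and perfectly ordinary staining, and I could end up blaming a good compound.

I will keep the assay's exposure time and concentration, first confirming viability with LPS present, since the combination is more toxic. Then I will quantify BG4 nucleus by nucleus and take the ratio of treated to vehicle means in three independent repeats. I am looking for a value above one each time.

The interaction is poorly characterized beyond one mouse line, and its mechanism is unresolved, so I will include LPS and the combination as secondary samples. My legend will claim stabilization in unstimulated cells only. That result cannot prove persistence during activation or explain the cytokine effect.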